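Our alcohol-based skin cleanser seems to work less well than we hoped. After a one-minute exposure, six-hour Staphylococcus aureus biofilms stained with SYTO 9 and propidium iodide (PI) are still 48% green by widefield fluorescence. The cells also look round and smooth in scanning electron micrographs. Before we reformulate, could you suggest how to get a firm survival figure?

The standard calculation equates green with alive, which can undersell a cleanser. SYTO 9 also labels the cell edge, and PI cannot dislodge it there. Damaged cells apparently emptied of nucleic acids thus remain green, and widefield imaging hides their hollow centres. Smooth surfaces do not rule out damage.

For now, report at most 48% survival and at least 52% damage among imaged cells. Findings vary between labs, so examine your own green population.

1. Image treated, untreated and killed biofilms by structured illumination, keeping the channels separate.
2. Count PI-negative filled green cells (I), cells with red interiors (R) and PI-negative green rings (H).
3. Report I/(I+R+H) as intact. If half your green cells were rings, that would be 24%.
4. Image the same cells after DAPI, then PI, then SYTO 9. Empty cells should emerge only with the last dye.
5. Count colonies before claiming survival.

If many green cells have red shells, suggesting extracellular nucleic acids, withdraw both provisional limits.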